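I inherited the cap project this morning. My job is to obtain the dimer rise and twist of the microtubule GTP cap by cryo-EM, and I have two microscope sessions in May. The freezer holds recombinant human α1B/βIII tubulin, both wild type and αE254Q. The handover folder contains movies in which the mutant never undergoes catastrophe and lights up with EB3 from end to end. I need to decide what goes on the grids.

The standard move is to freeze pure αE254Q because it is the gentlest substitution, but that would probably cost me half the expansion. Those movies do not establish fidelity. Q also nucleates too readily, elongates too quickly and bends, perhaps because one small defect repeats throughout the lattice.

So I need αE254N too, starting at one part Q to four parts N, with 10 µM total tubulin and 1 mM GTP. I'll scan 5–30% Q on seeds with 40 nM EB3, including wild type and each pure mutant. A saturating exponential through the speeds will locate the wild-type match. Patchy EB3 would suggest too little Q, and curling would suggest too much.

Having tuned speed, I can't count it as validation. For that I'll use nucleation by turbidity, persistence length and protofilament counts, with mass spectrometry to confirm incorporation.

Then I'll reconstruct 13-protofilament microtubules without symmetry or EB3, since decoration hides the difference between samples. I anticipate a rise near 83.2 Å against GDP's 81.5 Å, with GDP-like twist, and I'll attribute both to a mimic.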